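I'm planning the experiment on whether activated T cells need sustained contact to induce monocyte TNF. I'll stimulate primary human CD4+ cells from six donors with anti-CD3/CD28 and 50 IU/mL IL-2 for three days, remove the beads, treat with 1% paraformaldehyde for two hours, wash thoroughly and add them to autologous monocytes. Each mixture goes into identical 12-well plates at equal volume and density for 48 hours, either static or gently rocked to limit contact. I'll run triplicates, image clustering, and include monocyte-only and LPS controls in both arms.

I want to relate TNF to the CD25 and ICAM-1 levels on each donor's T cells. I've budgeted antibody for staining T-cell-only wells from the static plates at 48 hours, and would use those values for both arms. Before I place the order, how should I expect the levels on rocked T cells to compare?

Your T cells will have spent two hours in 1% paraformaldehyde before they reach either plate. By then they are dead, with their surface proteins cross-linked in place. The CD25 and ICAM-1 they carry were set during the three days of activation, and both arms receive the same fixed preparation from each donor.

With live cells, borrowing the static values would be a concern. Rocking could change clustering, local IL-2 exposure and feedback from monocytes, all of which could alter those markers. But those responses need signaling, protein synthesis or membrane trafficking, and fixed cells can do none of them. For the same reason, T-cell-only wells are a fair stand-in for what you added to the cocultures, since monocyte TNF cannot induce more ICAM-1 on a fixed cell.

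Could rocking physically strip the proteins off? Gentle movement of medium is very unlikely to remove cross-linked membrane proteins. Staining might drift somewhat over 48 hours in warm medium, but the time, plates, volume and density are matched, so I would expect that drift to be similar in both arms. Fixation can also change how well an antibody recognizes its epitope, but it happens before you split the cells, so it bears on which clone you buy and cannot create a difference between arms.

What rocking can change is how often and how long monocytes touch those surfaces, which is the variable you want to test. Your imaging will show whether clustering falls, and the monocyte-only and LPS wells in both arms will show whether motion alters baseline TNF or the capacity to make it. Staining rocked T cells would add nothing to either check.

So I expect the levels to be the same within ordinary staining variation, and I am quite confident of that. Go ahead with the amount you budgeted, choosing clones that work on paraformaldehyde-fixed cells, and use each donor's static values for both arms.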